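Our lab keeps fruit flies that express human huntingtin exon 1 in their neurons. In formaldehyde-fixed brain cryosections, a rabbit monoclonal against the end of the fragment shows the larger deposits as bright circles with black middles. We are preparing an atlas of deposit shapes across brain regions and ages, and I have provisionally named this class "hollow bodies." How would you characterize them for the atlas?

The same huntingtin inclusion can look hollow with one monoclonal and solid with another, even without epitope retrieval. Your category could therefore describe the antibody's behavior more than the deposit's shape. The evidence is mostly qualitative and comes from cultured human cells and a mouse model, so check it in your flies.

Confirm your rabbit clone's epitope, then apply it together with a mouse antibody against the pure proline repeats. Test several such clones, since sharing an epitope does not guarantee the same staining. Skip retrieval, as it may change the pattern, and include nontransgenic brains to reveal binding to fly proteins.

Find deposits in either channel, plot both intensities across each center, and record ringed, filled or unlabeled for each antibody.

Where the mouse antibody lights up a black middle, antibodies can evidently enter. Describe that deposit as having different epitope availability at rim and core. Where all clones leave it black, you cannot yet separate poor penetration from masked or lost epitopes. In either case, drop "hollow" and name the clone beside every atlas image.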